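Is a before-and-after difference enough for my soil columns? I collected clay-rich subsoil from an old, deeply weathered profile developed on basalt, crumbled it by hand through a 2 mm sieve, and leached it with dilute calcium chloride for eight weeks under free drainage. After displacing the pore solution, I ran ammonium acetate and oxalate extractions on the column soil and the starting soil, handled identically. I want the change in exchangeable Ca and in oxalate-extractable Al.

Yes, subtract the starting values. That step becomes misleading when the starting material is freshly crushed rock. There, broken surfaces and fines probably inflate the initial yield, and their loss during leaching can conceal any new products. Your material is a deeply weathered soil that you crumbled by hand. Although its parent was basalt, you created essentially no fresh primary mineral surfaces, and its extracts are already dominated by exchange sites and secondary phases. The starting pool is a real part of what you want to track.

For each sample, subtract the reagent blank concentration from the extract concentration, multiply by the extract volume, and divide by the dry mass extracted. Then take final minus initial, multiplying by the dry mass in the column if you want a column total. Report the mean and its uncertainty, including the variation among starting subsamples.

You can read the signs in the ordinary way. A rise in acetate-extractable Ca indicates a gain on the exchange sites, and a fall in oxalate-extractable Al indicates a net loss from that pool.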